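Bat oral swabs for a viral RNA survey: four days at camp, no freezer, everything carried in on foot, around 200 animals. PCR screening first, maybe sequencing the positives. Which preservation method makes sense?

I'd put each swab straight into DNA/RNA Shield. It inactivates viruses and preserves RNA at ambient temperature for well over four days, so it suits both PCR and sequencing.

1. Prefill about 230 O-ring screw-cap tubes with 0.5 mL each, allowing for spares and daily field blanks. The lot should weigh under a kilogram.
2. Use fine-tipped flocked synthetic swabs, checking beforehand that they snap short enough for the tubes. Submerge the tip immediately and shake.
3. Take a second swab in a separate tube where practical, leaving untouched material for sequencing. Double the supplies if so.
4. Keep tubes upright, double bagged and shaded, ideally below 25°C. A wet cloth around the box helps.
5. Freeze at -80°C on return. Extract 200 µL with a compatible kit, adding an internal RNA control, and save the rest.

RNAlater is a workable substitute, but it doesn't reliably inactivate viruses and its salt complicates extraction. FTA cards are better if weight or spills are critical, at the cost of lower yields and more fragmented RNA. Virus isolation would need separate swabs in transport medium and a dry shipper.

Handlers still need rabies vaccination, bite-resistant gloves and respiratory protection. Keep bleach away from Shield, since mixing can release toxic gas, and print alcohol-resistant labels before leaving.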